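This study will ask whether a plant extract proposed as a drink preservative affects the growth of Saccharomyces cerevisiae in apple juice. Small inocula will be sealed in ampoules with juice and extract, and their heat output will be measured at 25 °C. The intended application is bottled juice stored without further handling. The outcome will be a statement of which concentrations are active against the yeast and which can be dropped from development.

Cumulative heat tracks the biomass a culture has formed, so plotting heat flow against it compares cultures at similar stages of growth. The initial slope gives the early growth rate, which can stay almost normal while a later phase is suppressed. This is established for uranyl in one Lactococcus lactis strain. Whether the extract does the same to yeast is unknown, so the analysis will begin with a check.

1. Vehicle controls and two concentrations spanning the working range will be run in triplicate from one inoculum, in the juice intended for use.
2. Recording will continue until heat flow returns near baseline. Stopping after the exponential rise would discard the very phases in question.
3. Cell-free juice containing the matching extract concentration will provide the blank. Corrected heat flow, P, will be integrated from inoculation to give cumulative heat, H.
4. Plots of P against H will be overlaid to compare initial slopes and the height and position of every peak. Time plots will be retained to measure lag.
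5. A late effect will be recorded when later peaks differ beyond replicate scatter and by more than the initial slope predicts. This finding will not be assigned a mechanism.
6. As an optional description, each phase will be fitted separately, omitting transitions and late tails, with P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is maximal growth rate, H0 is extrapolated heat at nutrient exhaustion, and larger Hf means lower apparent nutrient affinity. All three will be reported, since r0 and Hf can rise together and leave the initial rate unchanged. Peak measurements will remain primary, as fitting has not been shown to be better.

If curves coincide or differ by one constant factor in heat flow, rate and lag will suffice for those concentrations in this juice. Otherwise, every phase will be reported. No concentration will be dropped as inactive until its whole curve has been compared with the control.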